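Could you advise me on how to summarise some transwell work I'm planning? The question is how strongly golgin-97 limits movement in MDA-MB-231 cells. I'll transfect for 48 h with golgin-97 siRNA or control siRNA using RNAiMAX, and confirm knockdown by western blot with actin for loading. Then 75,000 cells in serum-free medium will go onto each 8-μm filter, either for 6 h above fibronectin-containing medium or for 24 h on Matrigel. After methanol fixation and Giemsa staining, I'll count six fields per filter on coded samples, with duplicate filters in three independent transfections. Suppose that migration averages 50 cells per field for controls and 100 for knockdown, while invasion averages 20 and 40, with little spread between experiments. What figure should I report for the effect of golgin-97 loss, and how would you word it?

The arithmetic gives the same ratio in both assays: 100/50 for migration and 40/20 for invasion, each a twofold increase. The question is whether anything besides movement could account for those counts.

A difference in cell number is one possibility. Equal seeding removes any growth difference during transfection, and proliferation cannot plausibly double the relative count during a six-hour migration assay. Over 24 hours it could contribute a little, but explaining the whole invasion result would require an extra population doubling in cells seeded without serum. That is unlikely, particularly when the short assay gives the same ratio.

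A second consideration is that crossing Matrigel also requires migration. Invasion relative to migration is 20/50 in controls and 40/100 after knockdown, or 0.4 in both. The different durations and coatings make this only a rough comparison, but increased motility is sufficient to explain both results. They provide no evidence of an additional effect on matrix degradation, and the two ratios should not be added or multiplied.

The blot confirms depletion but not siRNA specificity. A second sequence or a rescue would strengthen attribution to golgin-97, although it would not alter the ratio measured here.

The figure to report is about twofold for each assay. Fields and duplicate filters should be averaged within each transfection, giving three knockdown-to-control ratios from which to calculate the mean and its uncertainty. Suitable wording would be: "Golgin-97 siRNA increased transwell migration and Matrigel invasion of MDA-MB-231 cells approximately twofold relative to control siRNA (100 versus 50 and 40 versus 20 cells per field, respectively; three independent transfections), consistent with golgin-97 restraining cell motility." The term "knockdown" is preferable to "loss", since some protein will remain.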